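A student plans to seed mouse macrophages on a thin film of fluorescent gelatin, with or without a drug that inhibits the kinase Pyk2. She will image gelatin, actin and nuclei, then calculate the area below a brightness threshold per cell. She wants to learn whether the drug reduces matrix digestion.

**What could mislead her?**
In some primary human glioblastoma lines, Pyk2 siRNA makes cells tear gelatin. Whether drug-treated macrophages do so is unsettled, but tears would score as digestion and could conceal inhibition.

**What should she do first?**
She should inspect raw gelatin and actin images in every condition for sharp gaps beside bright, bunched film. If none appear, she thresholds normally.

**What if they appear only with cells?**
She compares scores with and without tears masked, working blind. Wherever tears and digestion remain inseparable, she draws no conclusion about degradation.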